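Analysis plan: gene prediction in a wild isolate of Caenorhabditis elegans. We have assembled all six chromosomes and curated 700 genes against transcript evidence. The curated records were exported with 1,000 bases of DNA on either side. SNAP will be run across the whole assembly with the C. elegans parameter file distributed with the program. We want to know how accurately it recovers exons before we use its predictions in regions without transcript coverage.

We will run SNAP once and keep the existing export.

Flank length needs attention when exported genes are used to train a gene finder. The flanks then supply its examples of intergenic DNA, and their length can affect accuracy as much as the number of genes does, so each program needs its own comparison of lengths. Here the parameters come with the program. Our records serve only as an answer key, and exporting them with 250 or 500 bases could not alter any prediction.

1. Predict genes across the six complete chromosomes.
2. Express the curated exons in chromosome coordinates, and confirm that all 700 genes are present.
3. Score only between each curated gene's start and stop codons, since predictions elsewhere may be real genes.
4. Count an exon as correct when both boundaries match.
5. Divide correct exons by reference exons for sensitivity, and by predicted exons for specificity.

We will report whole-gene accuracy separately, along with the program version and the name of the parameter file.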